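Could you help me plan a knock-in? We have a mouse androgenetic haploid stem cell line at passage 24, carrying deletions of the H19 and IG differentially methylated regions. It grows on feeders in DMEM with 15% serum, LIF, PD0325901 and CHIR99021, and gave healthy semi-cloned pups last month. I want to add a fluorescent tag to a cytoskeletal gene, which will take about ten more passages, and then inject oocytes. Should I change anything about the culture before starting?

Keep your current medium and proceed with ordinary editing.

Culture history matters greatly when a line depends on sperm-derived methylation at those two regions. Such lines lose it in conventional 2i, and gradually in serum even when a Src inhibitor replaces the MEK inhibitor. They are best derived with CGP77675, CHIR99021 and LIF throughout, moving from serum to N2B27 after one or two passages.

In your line, both regions are deleted. The deletions stand in for the methylated paternal state, and no medium can erode them. There is therefore no reason to rederive the cells or adapt them to new conditions to protect those marks.

1. Thaw a vial close to the stock that produced last month's pups. Test for mycoplasma and confirm both deletions by PCR.
2. Continue on feeders in your serum medium with the usual 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/mL LIF.
3. Enrich haploid cells by sorting on DNA content, and let them recover.
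4. Introduce Cas9, your guide and the tagging donor, then isolate transfected cells and pick individual colonies.
5. Sequence both insertion junctions, check for extra donor copies, and confirm that the tagged protein localizes correctly.
6. Check chromosome number and haploid fraction in the correct clones. Freeze several, and sort again before injection, because haploid cultures spontaneously become diploid.
7. Inject two or three independent clones into mature oocytes by your established procedure, activate them, and transfer two-cell embryos to pseudopregnant recipients. Include the unedited parent as a control.
8. Record pups per embryo transferred, genotype them, and breed the founders to confirm transmission.

You can omit bisulfite screening of the two regions, because the sequences are gone. If one clone performs poorly, examine its karyotype and editing first. The founders will also carry both deletions, so select offspring that inherit the tag without them.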